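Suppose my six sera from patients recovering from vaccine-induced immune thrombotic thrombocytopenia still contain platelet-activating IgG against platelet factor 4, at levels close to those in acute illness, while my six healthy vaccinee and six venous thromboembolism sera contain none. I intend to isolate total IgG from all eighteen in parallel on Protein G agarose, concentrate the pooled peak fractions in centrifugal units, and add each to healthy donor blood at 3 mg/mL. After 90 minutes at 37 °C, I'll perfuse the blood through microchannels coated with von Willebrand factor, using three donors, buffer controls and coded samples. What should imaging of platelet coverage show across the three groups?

Let's start with what differs between our groups besides anti-PF4 antibody. Acid elution and centrifugal concentration can produce IgG aggregates, which engage platelet FcγRIIa. Buffer wouldn't control for that, but our twelve comparison preparations go through the same steps and enter at the same dose. Would the error really cancel? It might not if the patient sera needed much more concentrating, but we have no reason to expect that. With prompt neutralisation, aggregates should at most add a shared background.

Next, matching total IgG doesn't match specific antibody, particularly if some patients received intravenous immunoglobulin. Could we end up with too little? We're told that activating antibody remains near acute levels, and Protein G recovers all IgG subclasses. Adding 3 mg/mL to blood gives roughly 5 mg/mL in its plasma, around half the normal IgG concentration. We would need a large further loss to erase the activity, and donor platelets can supply PF4 and release more as they activate.

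Finally, only the patient samples should activate platelets during the 90 minutes, so any loss into clumps before perfusion won't cancel. To reverse our result, though, that would have to remove most of the available platelets. Partial activation is more likely in whole blood, and activated platelets and small aggregates can still be captured on von Willebrand factor and recruit others. A platelet count before perfusion would explain any unexpectedly sparse channel.

So we should see greater platelet coverage and larger aggregates with the VITT IgG. The healthy vaccinee and venous thromboembolism groups should resemble each other and sit near the buffer control, which will show some adhesion because the coating itself captures platelets under flow. The size of the increase will vary with patient and donor FcγRIIa responsiveness, but the direction should hold.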